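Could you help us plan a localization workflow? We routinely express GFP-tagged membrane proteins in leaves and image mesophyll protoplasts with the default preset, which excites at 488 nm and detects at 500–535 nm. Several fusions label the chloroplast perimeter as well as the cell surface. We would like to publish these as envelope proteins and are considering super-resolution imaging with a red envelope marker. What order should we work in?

Put identification of the light first. Your preset can record chloroplast autofluorescence as a perimeter, despite chlorophyll's mainly red emission. That perimeter can survive higher resolution and overlap a marker.

1. Record cells without GFP using unchanged power, gain and display. The artifact is only qualitatively characterized, so measure its brightness locally.
2. Give priority to green-channel lifetime maps. Ask whether the perimeter matches your surface GFP, typically 2–3 ns, or the usually shorter-lived chloroplast interior. If you lack the equipment, unmix spectral images with GFP and unlabeled chloroplast references.
3. Scan excitation and emission for better contrast, starting around 482 nm and 525–542 nm, and reimage.
4. Treat as background any perimeter that lacks GFP's lifetime or disappears while surface GFP stays strong.
5. For perimeters confirmed as GFP, use your marker or immunogold to distinguish the envelope from neighboring membranes and cytosol.

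Until then, publish only the surface location and flag the rest as possible autofluorescence. Word any negative result as "not detected," since small amounts could escape imaging.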